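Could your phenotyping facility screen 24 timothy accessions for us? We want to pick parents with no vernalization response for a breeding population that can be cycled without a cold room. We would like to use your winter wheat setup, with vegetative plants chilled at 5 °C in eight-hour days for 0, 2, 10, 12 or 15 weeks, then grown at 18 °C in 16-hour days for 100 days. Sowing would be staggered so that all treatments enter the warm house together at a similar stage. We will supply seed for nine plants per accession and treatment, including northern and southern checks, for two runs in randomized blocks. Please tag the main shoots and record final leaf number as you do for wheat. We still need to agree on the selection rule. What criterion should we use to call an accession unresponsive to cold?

Final leaf number tells me when one shoot stopped making leaves and committed to flowering. In wheat, a count that stays flat across chilling treatments is a good sign of no vernalization response, so my first thought is to use that rule. But I only get a final count from shoots that flower. If three unchilled timothy plants head promptly and six stay vegetative, those three could match the chilled plants perfectly while hiding a strong requirement in the accession. Since timothy is outcrossing, such mixtures are quite plausible. A main shoot could also flower on schedule while its tillers need cold to head.

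Leaves made in the cold room could obscure a response by inflating the chilled counts, but your staggered sowing should largely deal with that, provided a similar stage means a similar leaf number. The cold treatment also includes short days, so I couldn't credit a response to temperature alone. That matters little here, because you want plants that need neither.

Daylength in the warm house matters more. Timothy needs long days to flower, and 16 hours may be marginal for northern material. Such accessions could head poorly in every treatment and look unresponsive simply because nothing flowered. Your northern check should help reveal this. Conversely, long days may override a cold response that would appear in shorter ones. I am comfortable with that for breeding, as long as you cycle the population under these same conditions.

I would therefore require prompt flowering without cold as well as little gain from chilling. Call an accession unresponsive at 18 °C and 16 hours if at least 16 of its 18 unchilled plants head within 100 days, and the longer chilling treatments advance heading by no more than about a week and reduce final leaf number by no more than about one leaf, consistently in both runs. Count days from entry to the warm house, retain plants that never head as failures, and class accessions that head poorly everywhere as unresolved. I am confident in the form of this rule, though the cutoffs are practical judgments. Because an accession can pass while containing poor individuals, take your parents from the unchilled plants that headed early and produced several heads.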